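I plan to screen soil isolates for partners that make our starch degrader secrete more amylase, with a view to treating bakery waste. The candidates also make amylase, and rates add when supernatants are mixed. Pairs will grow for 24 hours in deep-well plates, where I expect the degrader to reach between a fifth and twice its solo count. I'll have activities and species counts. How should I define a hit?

Best answer: Many people would worry about synergy between the enzymes, but your additive supernatants take care of that.

The harder issue is that you're judging producers' behaviour while their numbers vary tenfold. If production has an upper limit, output per producer rises whenever numbers fall, with no help from anyone.

Secreted amylase can reach such a limit. An expectation built from monoculture activity per cell times coculture count would then favour partners that merely crowd out your degrader. At a fifth of its count, if still on its plateau, it would look nearly fivefold stimulated. Partners that help it grow would look inhibitory.

Define hits against density curves instead. Grow the degrader and every candidate alone to a series of final densities covering their solo and paired counts, with starting starch and harvest time unchanged. Fit rate = un/(K + n), where n is density, u the plateau and K the half-saturation density, and check whether simple proportionality does as well. Sum the two curves at each pair's counts. Call a provisional hit when measured activity exceeds this by more than the combined assay, fitting and counting uncertainty. List the plain monoculture sum too, since it suffices whenever both partners stay on their plateaus.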